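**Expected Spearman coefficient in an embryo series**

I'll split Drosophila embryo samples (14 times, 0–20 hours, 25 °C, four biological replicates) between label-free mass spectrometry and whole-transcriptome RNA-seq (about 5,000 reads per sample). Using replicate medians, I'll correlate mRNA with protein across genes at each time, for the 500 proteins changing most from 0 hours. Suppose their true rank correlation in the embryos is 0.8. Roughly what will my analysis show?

RNA-seq estimates abundance by counting reads, and each gene receives a share roughly proportional to its contribution to the library. With 5,000 reads spread over many thousands of expressed genes, a transcript making up 100 per million of the library yields only 0.5 reads on average. One at 10 per million yields 0.05, so both will usually be recorded as zero despite their tenfold difference.

Could random variation scramble the ranks enough to matter? Ordinary variation from embryo sampling and mass spectrometry is small beside the orders of magnitude separating genes, and four replicates would keep its effect modest. The counting noise here is much larger. Proteins detected by mass spectrometry tend to have fairly abundant transcripts, which helps, but probably half or more of your 500 genes will still have a median count of zero. These will all tie in rank, and many others will be ordered by chance differences of one or two reads.

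Your analysis will therefore show a positive correlation well below 0.8. As a rough estimate, expect 0.3 to 0.6, depending on how highly expressed the selected genes are. The shortfall could easily be mistaken for post-transcriptional regulation, and it may vary with stage as those genes take up more or less of the library.

Sequence roughly 10 to 20 million reads per sample. You should then obtain a coefficient only modestly below the true value.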